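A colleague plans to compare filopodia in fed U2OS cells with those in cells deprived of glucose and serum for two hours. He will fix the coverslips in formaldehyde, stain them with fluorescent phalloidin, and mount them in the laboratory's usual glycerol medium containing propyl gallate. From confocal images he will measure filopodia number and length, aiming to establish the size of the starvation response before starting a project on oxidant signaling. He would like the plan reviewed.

The plan is sound. Propyl gallate deserves a moment's attention because, at 20 µM, it increases filopodia number in living, starved U2OS cells despite the response being driven by H₂O₂. That is why catalase is the inhibitor to use when testing oxidant dependence in those cells. In this plan, however, the cells meet propyl gallate only after fixation. They can no longer extend or retract anything, and the compound simply slows fading of the stain.

He can follow the normal procedure.

1. Seed coverslips sparsely enough to leave free cell edges, taking all conditions from the same culture on each experimental day.
2. Rinse the starvation group twice in PBS and give it two hours in glucose-free DMEM supplemented with 20 mM HEPES and 5 mg/mL BSA. Rinse the fed group in the same way and return it to complete medium.
3. Include coverslips in starvation medium with glucose added back, so that the effects of losing sugar and losing serum can be told apart.
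4. Fix every group at the two-hour mark with the same formaldehyde solution, pipetting gently because filopodia are fragile.
5. Permeabilize, stain with phalloidin, wash, and mount all coverslips in the usual antifade.
6. Acquire images with identical settings, choosing fields without regard to how many protrusions they contain.
7. Code the files, then measure number per cell and length as separate outcomes, since a treatment may alter just one.
8. Average within each condition for each day, and report the starved-minus-fed difference with its uncertainty across independent days.

The mountant cannot add filopodia to these samples, so it calls for neither a substitute nor an extra control. He should go ahead with the bottle he already uses.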